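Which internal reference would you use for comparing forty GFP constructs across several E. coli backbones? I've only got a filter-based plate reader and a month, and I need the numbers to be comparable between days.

I'd use a constitutive J23101 reference cassette driving the same GFP as your constructs, grown in separate wells on every plate. Expressing results relative to it cancels much of the daily variation and needs only one filter set, around 485 nm excitation and 520 nm emission. An RFP on each plasmid would mean forty rebuilds and adds burden and maturation problems.

Clone the identical cassette into each backbone, including about 50 bases upstream of the promoter and a terminator, so that its context stays constant. Normalise to the matching backbone to compare the constructs themselves, or to one master reference to compare total output, including copy number effects. If your constructs use short promoters, count the upstream cloning scar as part of each construct, since it can change promoter strength and normalising won't cancel that.

Grow three colonies per construct from glycerol stock streaks, dilute overnights 1:100 or more into 200 µl of supplemented M9, and read during exponential growth. Subtract medium blanks, calculate fluorescence per OD, subtract the value for nonfluorescent cells, then divide by the reference treated the same way. Repeat on three days, shuffling well positions and filling edge wells with medium.

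Fix the gain using your brightest construct, and include a fluorescein dilution series, from about 10 µM down in PBS, to catch drift and saturation. Allow a week for the references and a pilot, two for measurements and one for repeats. If cloning slips, use an existing mid-strength construct as the reference.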